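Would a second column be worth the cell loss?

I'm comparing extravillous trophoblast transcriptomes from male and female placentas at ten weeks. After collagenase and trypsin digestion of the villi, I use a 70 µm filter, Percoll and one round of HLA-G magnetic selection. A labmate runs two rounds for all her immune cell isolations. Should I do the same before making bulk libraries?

Spend that time at the microscope instead. The contaminant to worry about is broken syncytiotrophoblast, whose fragments are dimly HLA-G-positive and may stick to a second column too. With around ten nuclei apiece, even a couple per hundred objects could plausibly provide a sixth of your RNA, enough to obscure a subtle sex difference.

Fortunately, they are bigger than your cells. Keep the eluate cold, put Hoechst on a little of it, and score a few hundred objects by diameter and number of nuclei. Thin out the rest in a dish and pipette away the big multinucleated pieces with a fine micropipette, leaving the small cells with single nuclei. Score it again, give it a cold PBS wash and lyse right away.

Make a library from the removed pieces as well. Your cells should have far lower CGB expression while keeping high HLA-G and MMP2. There isn't much published on how this carryover varies, so check that the final counts are similarly low in both sexes.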